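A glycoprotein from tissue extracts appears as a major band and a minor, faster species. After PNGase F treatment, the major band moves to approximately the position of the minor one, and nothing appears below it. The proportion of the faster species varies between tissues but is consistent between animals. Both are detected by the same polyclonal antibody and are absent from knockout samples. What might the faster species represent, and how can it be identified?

The faster species is most likely the same polypeptide with few or no N-glycans. The knockout ties both bands to your gene, and the absence of a lower product argues against a shortened form that is still glycosylated. It could arise from skipped glycosylation sites, failed ER entry, extensive glycan trimming, or deglycosylation in the cytosol before degradation. The main alternative is a splice variant or cleavage product that lacks the glycans and happens to run there. Reproducible tissue differences suggest biology, although degradation during extraction can also be tissue specific.

First, lyse fresh tissue directly in hot SDS. If the minor band diminishes, it was forming during extraction. Then run mock, Endo H and PNGase F digests on a long gel, using the tissue richest in the faster form. Because the digested major band can hide a small shift, also deplete the glycosylated form with ConA and WGA beads and digest the unbound material separately. A faster band that neither binds nor shifts probably has no N-glycans, but could retain a single GlcNAc, which resists PNGase F.

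If you have a fully Endo H sensitive form, run its two digests beside the faster species. Endo H leaves one GlcNAc per site and PNGase F none, which can give a visible gap on a small protein. If they separate reproducibly, matching the PNGase F product supports no sugar, while running slightly higher suggests a remnant, although the Asn to Asp change from PNGase F can also affect mobility. If they don't, your gel cannot tell one sugar from none.

For identification, immunoprecipitate, cut out both bands without prior deglycosylation, and submit them for mass spectrometry alongside matching knockout slices. Ask for PNGase F treatment of the peptides in oxygen-18 water, with a no-enzyme control. Sites that were never occupied retain Asn, whereas occupied sites become labelled Asp. Search also for Asn carrying a single GlcNAc (+203 Da). Unlabelled Asp suggests earlier glycan removal, provided it exceeds background deamidation. A second protease improves coverage of the termini and splice junctions, and a retained signal peptide would point to failed ER entry.

If material is limiting, use antibodies against each terminus to look for truncation, and RT-PCR across tissues to look for a variant that tracks the band. Should it prove full length, fractionate fresh tissue and test protease protection with and without detergent. Protection like that of the major form favours skipped glycosylation or trimming, while an exposed, cytosolic species favours failed import or export from the ER for degradation.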